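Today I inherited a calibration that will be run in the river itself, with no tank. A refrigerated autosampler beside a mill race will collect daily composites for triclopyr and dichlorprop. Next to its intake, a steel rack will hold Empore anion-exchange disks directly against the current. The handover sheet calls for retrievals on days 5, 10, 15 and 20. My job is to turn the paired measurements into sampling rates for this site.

Three of those four retrievals worry me. Whether the water moves through a tank or a race, a bare disk can begin to lose its integrity after a week or so in fast flow. I could finish with excellent water data and only one set of disks fit to extract. Cleaning up the extracts would not rescue the others.

So I will put a 0.2 µm polyethersulfone membrane on every calibration disk, and save uncovered ones for quick screens of one to four days. The week is only a guide from limited experience, with no established cause, so a few bare spares on the rack will show me what happens here.

I will also move retrievals to days 2, 4, 6, 8, 11 and 14, because a covered disk can get halfway to equilibrium by day six. Provided the composites show fairly steady concentrations, I can fit M(t) = M∞(1 − exp(−kt)), regress mass against time through ln(2)/k, and divide by the mean composite concentration. If concentrations swing widely, I will need a controlled calibration instead.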